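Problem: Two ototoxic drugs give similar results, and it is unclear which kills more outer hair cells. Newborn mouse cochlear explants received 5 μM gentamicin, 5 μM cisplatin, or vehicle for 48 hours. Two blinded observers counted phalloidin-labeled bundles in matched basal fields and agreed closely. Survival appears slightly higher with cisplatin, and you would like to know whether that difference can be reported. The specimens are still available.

One arm received cisplatin, yet only the surface was scored. That drug can leave a bundle and cuticular plate in place without a cell body. Expect this in several percent of cells, against very few after gentamicin. The unequal inflation could explain a narrow gap, and agreement between observers is no safeguard because both count the same remnants.

To fix this, immunostain all three arms for myosin VIIa and collect confocal stacks spanning the full depth of the hair cells. Work slice by slice, since flattening a stack can pair a bundle with the wrong cell. Sort what you see into bundles with bodies, bundles alone, and bodies alone. Only the first category counts toward intact survival, although the third should be reported as possibly living cells. Divide each drug's mean intact count by the vehicle mean, multiply by 100, and repeat the comparison.

If restaining fails, label the result "bundles remaining, percent of control." State that it may modestly overestimate survival after cisplatin, and do not rank the drugs on a small difference.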